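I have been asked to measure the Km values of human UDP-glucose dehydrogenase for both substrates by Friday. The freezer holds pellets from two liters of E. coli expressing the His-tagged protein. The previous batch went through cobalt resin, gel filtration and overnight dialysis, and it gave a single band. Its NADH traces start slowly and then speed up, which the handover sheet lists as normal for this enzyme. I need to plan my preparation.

That slow start points to UDP-4-keto-xylose, an inhibitor picked up in E. coli. It survives salt washes, dialysis and gel filtration, so repeating the old protocol would inflate both Km values. Before elution, I will wash the column with 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, without glycerol, until the 260 nm peak passes. After eluting and dialyzing, I will boil a concentrated aliquot, spin it and scan the supernatant. I will only start the titrations once its A262 is near zero and the unboiled enzyme shows no lag.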